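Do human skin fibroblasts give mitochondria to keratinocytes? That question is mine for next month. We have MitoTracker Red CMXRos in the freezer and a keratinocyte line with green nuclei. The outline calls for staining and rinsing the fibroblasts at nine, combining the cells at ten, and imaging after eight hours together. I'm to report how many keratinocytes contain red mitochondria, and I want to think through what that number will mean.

What I'll actually see is dye, and dye can arrive without an organelle. With some MitoTracker-labeled donors, a short washout lets it pass to neighboring cells and imitate transfer. My outline allows under an hour. Finding the red inside a keratinocyte wouldn't settle anything, as stray dye could light up that cell's own mitochondria.

The precaution is to stain the previous day, wash thoroughly, and give the fibroblasts roughly 24 hours in medium without dye. I can't assume that interval carries over to CMXRos in skin cells, so a pilot comes first.

I'll collect eight-hour conditioned medium from fibroblasts after a 1-hour rest and after a 24-hour rest, filter it, and feed it to keratinocytes. I'll image them beside cells fed medium from unstained fibroblasts, without changing my usual settings. Red from the short rest alone means I adopt 24 hours. Red from the long rest means trying a lower dose, more time or a genetic label. No red from either would support the original timetable.

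I'll draft the protocol with the day's rest, adjust it after the pilot, and confirm the main finding with fibroblasts expressing a mitochondrial fluorescent protein.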